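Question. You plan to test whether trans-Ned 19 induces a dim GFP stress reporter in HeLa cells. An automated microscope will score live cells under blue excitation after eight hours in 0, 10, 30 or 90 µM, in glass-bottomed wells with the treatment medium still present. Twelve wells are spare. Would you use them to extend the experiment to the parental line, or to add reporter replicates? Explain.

Model answer. A fluorescent substance remains in the sample, in differing amounts, while a faint fluorescent target is measured. Any of its emission that passes the filter will be assigned to that target. Tumour imaging suffers from this when an unwashed, enzyme-activated probe glows before activation and makes normal tissue appear active.

Here the drug could brighten uninduced cells past a threshold set on vehicle wells, suggesting dose-dependent stress. Extra replicates would only estimate that bias more precisely.

In flow cytometry, trans-Ned 19 can enter the GFP channel even with UV excitation off. Whether it does so on this microscope needs checking, so I would choose the parental line. I would treat three GFP-negative wells at each of the four doses and image them with identical timing and exposure. If they brightened, I would take each dose's 99.5th percentile as the cutoff for reporter cells at that dose alone.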